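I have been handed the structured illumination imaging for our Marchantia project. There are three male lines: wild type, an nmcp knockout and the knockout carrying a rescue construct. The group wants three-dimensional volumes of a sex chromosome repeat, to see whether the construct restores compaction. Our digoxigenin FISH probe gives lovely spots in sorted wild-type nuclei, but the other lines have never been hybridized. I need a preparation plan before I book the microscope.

Most people would fix hard to preserve fine structure, tune everything on wild type and then process the other lines. That could leave me with nothing to measure. Formaldehyde that wild type tolerates can abolish the knockout's signal even at a high-copy repeat, and better optics will not recover it. Nor can I assume the rescue line behaves like wild type.

I will start all three at 0.1%. Stock volume is final volume × target concentration / stock concentration, so 40 mL takes 250 µL of 16%. That value has only qualitative support from one repeat, so I will also pilot 0.3% and 1%, all for thirty minutes under vacuum at one temperature.

I will select intact nuclei by DAPI and then count those with signal, since hunting for bright spots could exclude the most decondensed loci. I need one concentration with high, comparable detection across the lines. Wild type must keep its compact peripheral spot, and I will compare each line's nuclear size and shape before and after hybridization to check for damage. Then I can measure volumes and report them with detection rates.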